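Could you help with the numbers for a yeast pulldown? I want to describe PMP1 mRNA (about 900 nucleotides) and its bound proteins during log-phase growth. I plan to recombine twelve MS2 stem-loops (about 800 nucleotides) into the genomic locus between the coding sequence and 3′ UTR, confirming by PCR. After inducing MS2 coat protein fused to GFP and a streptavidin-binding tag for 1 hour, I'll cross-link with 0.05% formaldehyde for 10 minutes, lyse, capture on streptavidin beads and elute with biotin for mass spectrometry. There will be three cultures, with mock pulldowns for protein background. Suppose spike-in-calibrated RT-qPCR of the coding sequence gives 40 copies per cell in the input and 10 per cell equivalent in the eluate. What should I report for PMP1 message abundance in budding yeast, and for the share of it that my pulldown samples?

Report 40 copies per cell for MS2-tagged PMP1 after coat protein induction, and 25% recovery (10/40) of that strain's coding-sequence signal. You cannot yet give 40 as the native abundance.

The insert nearly doubles the transcript's length and moves its 3′ UTR about 800 nucleotides away from the stop codon. In yeast, that can provoke nonsense-mediated decay or disturb normal regulation. Loops bound by coat protein can also stall Xrn1, leaving decay fragments. Abundance could therefore shift substantially in either direction. PCR confirms only the insertion, and neither spike-ins nor mock pulldowns tell you how the tag affects the RNA.

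Run the same calibrated RT-qPCR on the untagged parent, and use that for native abundance. Compare it with the tagged strain with and without coat protein, and probe northern blots of input and eluate for both coding sequence and loops. Loop-containing fragments could escape your qPCR yet still bring proteins down. If the tagged RNA is mostly full length and at parental levels, you can reasonably say you sample about a quarter of the message.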